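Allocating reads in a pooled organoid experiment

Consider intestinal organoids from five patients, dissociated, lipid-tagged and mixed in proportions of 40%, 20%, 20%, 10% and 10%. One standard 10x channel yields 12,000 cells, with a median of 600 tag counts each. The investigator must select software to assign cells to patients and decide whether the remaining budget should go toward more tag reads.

Most measurements improve with sampling until they plateau. Assignments from HTODemux and GMM-Demux can instead deteriorate, because beyond some depth they increasingly report single cells as doublets. One untested explanation is that faint contamination begins to register as a second tag.

Above approximately 100 counts per cell, deMULTIplex2 or CellBouncer's demux_tags is therefore preferable, and further reads mainly help noisy libraries. Before buying any, calculate

Expected called doublet fraction = D × (1 − Σp²).

Here D, at 0.8% per 1,000 recovered cells, is 9.6%. The squared patient proportions, p², sum to 0.26, so about 7% is expected.

Support for the depth effect is limited, and antibody tags may differ. To measure it, apply two callers to the same cells at full depth and at several fractions from 0.1% to 50%, sampling each three times. A curve rising through the expected value indicates overcalling.

A substitute caller must also be examined for doublet deficits and unassigned cells. Both hashSolo and permissively configured hashedDrops can admit true doublets, while default hashedDrops can lose most singlets in noisy data.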